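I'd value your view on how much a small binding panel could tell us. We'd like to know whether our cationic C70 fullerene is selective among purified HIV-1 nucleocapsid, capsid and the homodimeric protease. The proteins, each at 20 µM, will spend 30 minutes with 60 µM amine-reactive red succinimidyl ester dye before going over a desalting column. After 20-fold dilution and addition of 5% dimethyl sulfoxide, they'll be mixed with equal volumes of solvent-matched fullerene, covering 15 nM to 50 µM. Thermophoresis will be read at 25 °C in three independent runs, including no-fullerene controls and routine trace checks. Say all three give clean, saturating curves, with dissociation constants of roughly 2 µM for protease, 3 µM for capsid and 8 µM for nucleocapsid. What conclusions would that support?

Thermophoresis follows how a labelled protein's movement in a temperature gradient changes on binding, so each constant describes the dye-bearing molecules. Here they end up at 0.5 µM or less, comfortably below the fitted constants, so the curves reflect affinity rather than simple titration of the protein.

I do wonder whether the dye could disturb the protease dimer, since its amino termini form part of the interface. To mislead us, though, that would have to affect most of the labelled molecules. You're labelling at 20 µM, where the dimer is already assembled, and a threefold dye excess typically attaches roughly one dye per chain or fewer. Those should mostly land on the several exposed lysines away from the interface, so I wouldn't expect it to change the comparison.

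I'd conclude that the fullerene binds all three proteins with low-micromolar affinity and shows little selectivity. Protease and capsid, only 1.5-fold apart, are effectively tied, and nucleocapsid binds roughly three- to fourfold more weakly. That modest preference would not justify calling it protease-selective.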